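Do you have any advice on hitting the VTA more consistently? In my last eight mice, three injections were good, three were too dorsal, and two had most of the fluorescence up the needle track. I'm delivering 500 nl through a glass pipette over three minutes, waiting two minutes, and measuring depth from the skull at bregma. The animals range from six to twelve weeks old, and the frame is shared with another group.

Your dorsal misses most likely reflect depth referencing or head tilt, and the track labeling suggests reflux.

Level bregma and lambda to within 0.05 mm, check left against right, and recheck the shared frame every session. Use mice aged eight to ten weeks. Start near AP -3.2, ML 0.5 and DV -4.4 mm from the skull at bregma, or about -4.2 from the dura, which avoids skull variation. Nick the dura so the pipette cannot bend.

Reduce the volume to 200 to 300 nl at 50 to 100 nl per minute, wait ten minutes, and withdraw slowly.

Before using more virus, inject dye in two mice and section immediately. A consistently dorsal deposit means going deeper by that offset, while scattered deposits point to leveling or loose ear bars.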